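Someone studying muscle by X-ray scattering would naturally expect resin embedding to hold its filaments at their native spacing. Yet after processing into Technovit 9100, that spacing can be about 30% smaller. The pattern remains orderly, but describes a contracted structure.

A microscopist might likewise trust brief, cold formaldehyde treatment to preserve isolated nerve terminals. Instead they clump and appear oversized, probably because the linking reactions cannot be fully stopped. In both cases, preparation changes the dimension being sought.

Exercise.

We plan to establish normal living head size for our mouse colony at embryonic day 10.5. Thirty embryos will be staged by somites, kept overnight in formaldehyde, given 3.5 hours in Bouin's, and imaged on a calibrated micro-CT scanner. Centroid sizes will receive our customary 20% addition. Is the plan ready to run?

Solution. Every measurement follows chemical treatment, with nothing fresh to reveal a change. The heads correspond to the muscle lattice, and Bouin's to its processing. Unlike the terminals, they will probably read small, setting the colony's norm too low.

The plan needs revising. Bouin's can reduce linear size by 26–27%, so provisionally divide by 0.735, which adds about 36%. Because laboratories disagree, first split a litter between this protocol and overnight 4% formaldehyde with 5% glutaraldehyde. Photograph the embryos submerged when fresh, fixed and scanned, and calculate the fraction retained. Glutaraldehyde mixtures should lose only 2–8%, but superimpose the landmarks too, since shape may still suffer during scanning in air.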